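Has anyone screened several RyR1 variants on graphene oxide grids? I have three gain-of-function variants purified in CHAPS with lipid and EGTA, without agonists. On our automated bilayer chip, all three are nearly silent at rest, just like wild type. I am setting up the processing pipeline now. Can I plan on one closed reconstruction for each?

CHAPS with lipid can itself favor opening, so a sensitized receptor that is silent in bilayers may freeze mostly open while wild type stays closed. Resting traces hide that sensitivity. Rerun your chip with 2 mM ATP at 40 nM free calcium, and plan for a possible open majority in any variant that far exceeds wild type. Freeze wild type with identical detergent, buffer and graphene oxide support, and process it identically. Read fractions as rankings against that control, never as physiological open probabilities. The evidence covers few mutations, so classify a pilot for each.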